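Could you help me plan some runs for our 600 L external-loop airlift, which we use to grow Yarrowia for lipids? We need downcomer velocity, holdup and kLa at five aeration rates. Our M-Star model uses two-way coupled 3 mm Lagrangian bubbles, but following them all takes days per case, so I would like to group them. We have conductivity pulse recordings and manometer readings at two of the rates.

The usual approach is to group the bubbles, preserve gas flow and diameter, and accept the result if kLa hardly moves. That test can pass with circulation wrong by half. The force from a parcel of N bubbles is multiplied by N^n, and M-Star has shipped with the third-law coupling exponent n at 0.5. Fifty bubbles then supply the thrust of about seven. The weakened flow keeps gas in the vessel longer, and the extra area props up kLa.

Start by finding that exponent in your version and setting it to 1. In a pilot vessel, this should recover the velocities of individual tracking. Smaller parcels alone will not do it, as even ten per parcel loses around a third of the speed at 0.5.

Next, pick the smallest parcel your schedule permits. Around 50 should run several times faster. Going into the hundreds brings diminishing savings and tends to depress kLa under full coupling.

Before the sweep, pay for one N = 1 reference, scaled down if need be. Require separate agreement on time-averaged velocity, holdup and kLa.

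At your highest aeration rate, make sure the free surface stays stable and no local gas fraction passes one. Concentrating too much force in single cells is mainly a concern in industrial vessels, where you might have to retreat to about 0.9.

Should you need any exponent below 1, only the fraction N^(n−1) of the force reaches the liquid. In that event, run perhaps N = 20, 50 and 150, and fit U = U₁N^β to your own mean velocities. Read U₁ as a rough estimate for ungrouped bubbles.

Finally, validate N and n as a pair, using circulation from your conductivity pulses and holdup from your manometers. Even individual tracking can miss swarm effects, so these measurements have the last word.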